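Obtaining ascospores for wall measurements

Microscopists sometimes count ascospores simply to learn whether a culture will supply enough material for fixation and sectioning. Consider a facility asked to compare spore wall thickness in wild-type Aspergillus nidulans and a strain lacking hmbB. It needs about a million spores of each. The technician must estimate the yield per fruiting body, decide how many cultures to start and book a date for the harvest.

Plate preparation largely decides whether this job is feasible. Taping, the customary way to encourage fruiting, leaves the hmbB mutant with around a hundred spores per small cleistothecium, or none. Untaped plates of normal depth are similarly poor. Instead, dispense 40–45 mL of complete agar into each 9 cm dish and leave the lid unsealed throughout. Grow both strains as colonies with free edges, in darkness at 37 °C, guarding against drying.

Pick the scarce, full-sized bodies from the mutant's outer margin. Clean and crush at least ten individually, and count true spores, ignoring reddish granular debris. Divide the target by the mean count to find how many bodies are required. Budget for about a hundred at four weeks, or roughly tenfold fewer at six. Waiting has a cost, however: very few spores are viable at four weeks and practically none at six, which matters when interpreting their structure.

This response, attributed to partial oxygen restriction, is not extensively documented. Pilot all three plate types, and use the number of large bodies per plate to size the batch.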